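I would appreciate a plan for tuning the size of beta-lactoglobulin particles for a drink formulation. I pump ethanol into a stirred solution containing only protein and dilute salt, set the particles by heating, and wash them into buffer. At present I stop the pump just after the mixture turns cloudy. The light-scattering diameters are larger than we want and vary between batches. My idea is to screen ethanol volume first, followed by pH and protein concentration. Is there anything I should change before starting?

Your screen is a reasonable place to start. The thing I would look for first in an oversized desolvated preparation is a crosslinker such as DTSSP in the mixture during ethanol addition, since more of it can mean bigger particles. Your solution holds only protein and salt, and you stabilize with heat, so there is no such reagent to postpone.

Replace the visual endpoint with measured volumes. Near the onset of precipitation, small differences in ethanol content may matter considerably, and judging cloudiness by eye adds variation. Try your usual ratio and two higher ones, making three independent batches of each. Hold the pump rate, stirring, salt concentration and heating schedule constant.

Wash every batch into the same aqueous buffer, then record diameter, distribution width and protein recovery. At the best ratio, try pH values farther from the isoelectric point, where greater charge tends to limit aggregation, and then try a lower protein concentration. Examine your preferred preparation by electron microscopy for clumping, and repeat it on another day before adopting it.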